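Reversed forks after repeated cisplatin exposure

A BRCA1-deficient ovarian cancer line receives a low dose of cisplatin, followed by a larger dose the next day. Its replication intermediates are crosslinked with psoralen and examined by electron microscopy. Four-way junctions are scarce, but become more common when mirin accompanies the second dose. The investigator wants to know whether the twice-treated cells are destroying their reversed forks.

This rescue can occur whether reversed forks were destroyed or seldom made. Besides blocking MRE11 resection, mirin suppresses detectable daughter-strand gaps and may steer repriming forks into reversal, although that redirection is unproven.

Measure degradation separately with DNA fibers under matching treatments. Then count reversed forks without mirin in BRCA1-restored cells, where they are protected, comparing one dose with two. Tract shortening that mirin prevents supports degradation. Intact tracts, more gaps and reduced reversal in the twice-treated protected cells support suppressed formation. Intact tracts exclude only extensive resection.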